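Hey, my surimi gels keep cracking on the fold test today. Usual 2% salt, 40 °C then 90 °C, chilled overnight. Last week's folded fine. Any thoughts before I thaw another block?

With the recipe unchanged, my first suspect is the batter warming during chopping, followed by a block that has partly thawed or suffered in storage. Both damage myosin before it can form an elastic gel.

Before thawing more, look at the failed gels. Soft, mushy ones suggest protease damage from lingering at 50 to 70 °C, so check both baths with a separate thermometer and transfer straight into water that is really at 90 °C. Holes along the crack mean trapped air, while a grainy texture suggests warm chopping, poor salt mixing or damaged surimi. Also refold a fresh 3 mm slice at room temperature, as thick or cold slices can mislead you.

Next time, temper only a portion to about −3 °C, chill the bowl, and chop with the salt until sticky and glossy, staying below 10 °C. Recheck the salt and ice weights, and use last week's lot if you can.

Split that batter, giving half your usual two steps and half just 90 °C for 20 to 30 minutes. If direct cooking wins, the setting step or slow heating is the trouble, so shorten the set or try 25 °C for two to three hours. If both crack despite cold chopping, change blocks.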